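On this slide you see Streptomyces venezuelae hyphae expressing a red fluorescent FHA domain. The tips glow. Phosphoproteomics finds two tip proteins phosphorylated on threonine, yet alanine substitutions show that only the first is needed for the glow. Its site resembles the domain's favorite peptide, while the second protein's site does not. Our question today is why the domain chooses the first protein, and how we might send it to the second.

Begin by looking for contacts outside the phosphopeptide. Model the domain against each entire phosphorylated protein, and compare the interfaces and predicted aligned errors. Overall confidence won't settle it, because a protein that recruits nothing can dock convincingly.

Suppose a sensor loop touches a helix only in the real target. Mutate the helix, replace the loop residues with those of a non-recruiting homolog, and then combine the changes. Measure tip fluorescence each time. Before believing a loss, check phosphorylation and sensor levels, and look for bright clumps, since aggregation also drains the tips.

Why not simply move the favorite motif? Because any second surface stays behind. So does any advantage in abundance, exposure, or slow dephosphorylation. You could keep the old interaction and gain nothing. If domains with different peptide tastes all choose the first protein, suspect such an advantage.

You might transfer helix and motif together, in cells lacking the original phosphosite. That strategy is unproven, so demand that any new glow require both the kinase and the new threonine.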